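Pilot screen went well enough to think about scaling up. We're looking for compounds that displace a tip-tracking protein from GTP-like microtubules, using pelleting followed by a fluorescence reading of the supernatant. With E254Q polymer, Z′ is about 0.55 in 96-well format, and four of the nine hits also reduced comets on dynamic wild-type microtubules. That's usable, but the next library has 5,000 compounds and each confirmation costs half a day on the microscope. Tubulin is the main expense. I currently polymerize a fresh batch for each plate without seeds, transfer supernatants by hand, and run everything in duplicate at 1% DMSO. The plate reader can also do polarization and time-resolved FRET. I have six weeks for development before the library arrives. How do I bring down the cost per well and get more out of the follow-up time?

I'd spend the six weeks moving to a 384-well TR-FRET assay at 10 to 20 µL and screening each compound once. That removes the spin and transfer, and fits the library on 16 plates with 64 control wells each. Polarization is less promising because your labelled protein may already tumble slowly, and microtubules scatter light.

In the first two weeks, try a terbium anti-tag donor on the tip tracker, using a tag absent from your tubulin, and 5 to 10% acceptor-labelled tubulin in the lattice. Cross-titrate roughly 5 to 50 nM protein against 0.03 to 1 µM polymer. Choose the least polymer that gives a good window with no more than about half the protein bound, since saturation hides weak competitors. Use excess untagged protein as the displacement control and keep DMSO at 1%.

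Next, replace per-plate polymerization with one seeded batch per screening day. A few percent of short GMPCPP seeds should improve yield and consistency. Check by pelleting that the polymer survives dilution for the full run. Spend the last fortnight testing your nine hits and control plates on three days, aiming for Z′ of at least 0.5 and recovery of the four confirmed compounds. If there is no usable window by week three, keep pelleting, with smaller volumes, single wells and multichannel transfers.

Four confirmations out of nine is respectable, so aim to send fewer, better compounds to the microscope. Retest hits in triplicate, inspect both raw emission channels for interference, and run eight-point dose responses with 0.01% Triton X-100 to suppress aggregators. Then use your pelleting assay as an independent check, running a gel to distinguish displacement from polymer loss.

Take the best 15 to 20 into multichannel chambers with dynamic wild-type microtubules, at one concentration around three to five times the IC50, with a DMSO lane on each slide. Measure growth speed alongside comet intensity, because compounds that merely slow growth also shrink comets.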